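Five sightings is what the program SKA2 requires, by default, before it believes a short DNA sequence. I read that with modest sequencing depth many real sequences miss this quota, so most differences between bacterial isolates can disappear. The cutoff has to be chosen from the actual counts.

My other reading concerns gut bacteria sorted by a sugar-binding protein. Dropping species undetected before sorting removes true binders that were merely rare, and it takes a separate binding test to vindicate them. Both filters are meant to judge whether something is real, and both end up judging how plentiful it is.

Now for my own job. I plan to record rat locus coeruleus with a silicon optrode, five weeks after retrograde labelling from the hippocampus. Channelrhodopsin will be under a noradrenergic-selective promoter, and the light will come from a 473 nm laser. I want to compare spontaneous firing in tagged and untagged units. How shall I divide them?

Any sharp boundary risks sorting by quantity again. If I demand prompt spikes after short flashes, the scarce thing is opsin. Retrograde labelling gives small photocurrents, and these cells charge slowly: roughly 6 ms to threshold at 300 pA, but 50 ms at 60 pA. I could put a third to a half of my light-excited units in the wrong group. Calling them ambiguous would still lose them.

Unlike the sequence count, my criterion needs replacing. These neurons seem to inhibit their neighbours, so I'll count units excited only by long pulses as tagged. I'll pilot fifteen 1 s pulses at about 20 mW, 20 s apart, requiring a consistent increase over the preceding second (paired permutation test, p < 0.01) and matching waveforms. Poor locking won't revoke a tag. Other labs' findings are mixed, so I'll check selectivity with dopamine β-hydroxylase staining and collision-test several slow units.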